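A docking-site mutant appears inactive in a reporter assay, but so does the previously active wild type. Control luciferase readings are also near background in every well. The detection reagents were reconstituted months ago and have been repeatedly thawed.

The detection reagents have most likely gone off. With the wild type and the control luciferase both at background, this run says nothing about the mutant. Luciferin mixes lose activity with repeated thawing, and coelenterazine, the Renilla substrate, oxidises readily once diluted.

Make up fresh reagents and compare them with the old ones on a lysate that worked before, or on recombinant luciferase. If only the fresh ones give light, reread any leftover lysate from this experiment, as you may not need to repeat the transfection.

If the known positive lights up but your samples stay dark, suspect transfection or lysis. Repeat with a GFP well to check delivery, and rock the cells in 1x lysis buffer for 15 minutes. If even the positive is dark with fresh reagents, check that the reader is in luminescence mode, is reading the right wells and has primed injectors. Adding substrate by hand will quickly expose an injector fault.

Next time, run empty vector, wild type and mutant together, and save lysate to blot for equal expression. Judge the mutant only once the wild type is active again. Store the firefly reagent in single-use aliquots at −80°C, prepare the Renilla reagent on the day, and bring both to room temperature before reading.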